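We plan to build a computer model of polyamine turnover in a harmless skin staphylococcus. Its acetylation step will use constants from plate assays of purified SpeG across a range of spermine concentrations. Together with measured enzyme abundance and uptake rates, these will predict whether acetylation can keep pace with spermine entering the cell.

Model inputs will come from SpeG diluted only in spermine-containing buffer, pre-incubated at each assay concentration until rates no longer change, and started with acetyl-CoA. Carryover will count toward substrate. Spermine appears to prime SpeG allosterically, so starting with spermine-free protein could understate efficiency some thousandfold and introduce a sigmoidal response. The model might then predict a bottleneck or threshold caused by pipetting order.

We will check the effect in this homolog using otherwise identical unprimed assays. Since the predominant cellular state is unknown, predictions will be reported for both parameter sets.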